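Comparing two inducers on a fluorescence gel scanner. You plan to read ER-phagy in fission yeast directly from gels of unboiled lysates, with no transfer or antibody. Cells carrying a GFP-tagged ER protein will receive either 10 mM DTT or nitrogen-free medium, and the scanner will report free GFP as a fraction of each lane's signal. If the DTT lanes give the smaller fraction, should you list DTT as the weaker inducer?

Do not rank them from the scan. Free GFP requires both vacuolar delivery and proteolysis, however you detect it. In fission yeast, DTT can give less cleavage than starvation yet more autophagosomes holding membrane cargo, a finding based on one comparison with unmatched strains and timing. Mark vacuoles with Cpy1-mCherry, then image and scan samples from the same wild-type cultures at 12 and 24 hours. Less cleavage with equal or greater vacuolar GFP points to impaired proteolysis, while a fall in both means lower delivery. Try ordering the inducers first by the share of GFP inside vacuoles.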